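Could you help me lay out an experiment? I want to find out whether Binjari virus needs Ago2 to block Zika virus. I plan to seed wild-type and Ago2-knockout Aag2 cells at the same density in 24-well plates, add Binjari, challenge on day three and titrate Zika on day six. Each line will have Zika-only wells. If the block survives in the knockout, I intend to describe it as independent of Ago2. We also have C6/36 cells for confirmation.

Find out what Binjari alone does to your knockout before you challenge anything. In Ago2-knockout Aag2 and C6/36 cells, acute infection leaves viability below half that of uninfected cells within about four days, well before your harvest. Zika could then grow poorly because the cells are failing, or because the viruses compete for resources. Either could hide the loss of an Ago2-dependent block. Equal seeding cannot prevent later damage, and your Zika-only wells never meet the virus that causes it.

1. Make wild-type Aag2 your main model. Use stocks cleared of resident viruses, since most Aag2 cultures already carry an insect-specific flavivirus.

2. Give each line Binjari alone at a multiplicity of infection of 1, beside its own uninfected control. Prepare triplicate wells for each assay day.

3. On days three and six, inspect the cells by microscopy and run an MTT assay. Divide the blank-corrected infected signal by the uninfected signal for the same line and day. Expect wild-type cells to look normal while losing about a quarter of their viability.

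4. If the knockout loses clearly more, or both lines are badly damaged, treat the comparison as confounded. That finding does not identify what suppresses Zika.

5. If both remain comparably healthy, go on to the challenge. Check viability in the doubly infected wells too, and compare intracellular Binjari loads, for example by RT-qPCR.

6. If you need C6/36, add persistently infected cultures. They look normal after 5 passages and retain weaker exclusion, but allow 10 to 30 passages for stable titres. Persistence also lowers Binjari levels, so it cannot isolate the contribution of damage. Your knockout may be too damaged to establish it.

Draw a conclusion about Ago2 only if both lines stay healthy through day six with similar Binjari loads. Otherwise, report the exclusion you measure in wild-type Aag2, even if it is modest or absent, and state that Ago2's role is unresolved.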